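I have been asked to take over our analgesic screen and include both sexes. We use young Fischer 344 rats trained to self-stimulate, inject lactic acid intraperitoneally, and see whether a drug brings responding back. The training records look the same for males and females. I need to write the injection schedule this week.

Similar baselines tell me nothing about acid sensitivity. Females may need only a third as much, about 1.8% against 5.4% in males at 1 ml/kg. Giving everyone 1.8% could make a weak drug look male-specific. I won't give females 5.4%, which can nearly stop responding and leave it depressed two weeks later. The evidence is thin and laboratories disagree, so I'll pilot ascending concentrations within each sex and match partial drops in maximal rate. Each rat must regain its original baseline before retesting, and I'll analyze the sexes separately.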